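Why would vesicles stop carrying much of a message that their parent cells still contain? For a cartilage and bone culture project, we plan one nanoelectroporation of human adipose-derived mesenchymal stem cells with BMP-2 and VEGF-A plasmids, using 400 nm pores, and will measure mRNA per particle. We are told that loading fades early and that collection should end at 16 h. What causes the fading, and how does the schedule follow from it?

The cause is unknown. Vesicle mRNA peaks near 8 h and then falls rapidly, but the cells have not run out of transcript, which stays high beyond a day. Nor does reduced secretion explain the initial fall, since release goes on to peak near 12 h. The mTORC1-autophagy pathway regulates how much these cells release and load, but its part in the timing is untested.

The schedule follows from the pattern, whatever the mechanism. Let Nᵢ be the particles released in interval i, and Lᵢ their mRNA copies per particle. Pooling the intervals gives:

Average loading = Σ(Nᵢ × Lᵢ) ÷ ΣNᵢ.

Starting late removes the intervals with the most cargo. Finishing late adds intervals with small Lᵢ, which pulls the average down. Cellular expression appears nowhere in the formula, and counts supply only Nᵢ, so neither can set the harvest. A workable window starts at zero and ends shortly after both peaks.

Incubate in α-MEM with 2% exosome-depleted FBS at 37 °C from the moment of poration, and harvest at 16 h. Clear at 2000×g for 30 min, then purify by tangential flow filtration and size exclusion at 4 °C.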